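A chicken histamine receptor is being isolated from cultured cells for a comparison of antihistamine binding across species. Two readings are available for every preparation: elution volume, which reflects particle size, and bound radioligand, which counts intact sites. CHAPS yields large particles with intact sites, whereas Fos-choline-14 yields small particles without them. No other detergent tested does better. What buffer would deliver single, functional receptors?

Large, active particles probably arise because CHAPS leaves lipid-protein complexes incompletely dissolved. Small, inactive ones arise when Fos-choline-14 disperses receptors without protecting them. It follows that Fos-choline-14 should form the micelles, with CHAPS joining as a stabilizer. CHAPS therefore need not reach its own micelle threshold near 0.5%, and letting it dominate recreates oligomers.

Keep the weight ratio of Fos-choline-14 to CHAPS at one or more: 0.25% to 0.1% for extraction, then 0.1% to 0.1% on columns. Only melatonin receptor MT1 supports these figures, so repeat both readings afterwards.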